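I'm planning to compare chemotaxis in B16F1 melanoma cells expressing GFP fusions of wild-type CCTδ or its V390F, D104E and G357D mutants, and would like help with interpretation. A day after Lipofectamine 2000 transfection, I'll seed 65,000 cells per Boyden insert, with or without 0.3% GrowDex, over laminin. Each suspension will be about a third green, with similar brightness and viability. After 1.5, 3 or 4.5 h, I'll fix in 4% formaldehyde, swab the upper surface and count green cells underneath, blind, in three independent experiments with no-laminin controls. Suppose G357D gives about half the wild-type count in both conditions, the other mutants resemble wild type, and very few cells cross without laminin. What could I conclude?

You could conclude that cells expressing GFP-CCTδ G357D migrate towards laminin about half as effectively as cells expressing the wild-type fusion, with or without GrowDex. V390F and D104E have no detectable effect relative to wild type in this assay.

Because you count only green cells, the first thing to consider is whether equal numbers of them went into each insert. A plasmid that transfected half as well would give half the count with no change in migration. That would require the G357D suspension to be about a sixth green when the wild type was a third. Yours are all about a third, so each insert receives roughly 22,000 green cells, and differences of a few percentage points could not produce a twofold gap. Similar brightness and viability also mean that the mutant cells are not being missed because they are dim, or lost because they were unhealthy at seeding.

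The rest of the design supports that reading. An assay lasting 1.5 to 4.5 hours is too short for differences in proliferation to contribute much. The nearly empty no-laminin controls show that crossing depends on laminin, and that cells are not just falling through the pores. Blind counting in three independent experiments is a reasonable basis for detecting an effect of this size.

Finding the same proportional reduction in both conditions tells you that the deficit does not depend on the cells having to negotiate GrowDex. It points to something needed in both settings, such as adhering, sensing the laminin or moving through the pores, although the counts do not identify which step is affected.

Plot green cells per insert at each time point, using the independent experiments as your replicates, and report that G357D reduces laminin-directed transmigration by about 50% relative to wild-type CCTδ.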